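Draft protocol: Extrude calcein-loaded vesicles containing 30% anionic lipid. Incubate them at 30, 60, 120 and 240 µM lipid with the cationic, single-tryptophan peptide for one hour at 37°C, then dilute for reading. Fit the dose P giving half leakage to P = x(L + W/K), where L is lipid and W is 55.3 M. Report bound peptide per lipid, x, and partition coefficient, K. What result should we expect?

Comments: The equation names two binding quantities, yet nothing in the procedure distinguishes bound molecules from free ones. When a model is fitted solely to a functional endpoint, its parameters can reflect whatever else that endpoint requires.

Your endpoint is accumulated dye escape, following insertion, translocation and defect formation. You may well get a convincing line, with a K that overstates binding as judged by tryptophan fluorescence. The excess can reach about eightfold. Those intervening events are only a possible explanation, and the size comes from a single system, so it is no correction factor.

Report the fitted x and K as apparent however straight the line, and determine binding as follows.

1. Prepare dye-free samples spanning the peptide and lipid concentrations before dilution, with the same buffer, temperature and hour of incubation.
2. Excite at 280 nm, collect full spectra while stirring, and subtract vesicle blanks.
3. Fit a known concentration of peptide in buffer with one log-normal band.
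4. Fit samples with that band, varying only its amplitude, plus an unconstrained bound band, expected near 330–335 nm.
5. Multiply the reference concentration by the sample-to-reference free-band amplitude ratio to get free peptide, F. Calculate x = (P − F)/L and K = xW/F.
6. Interpolate between conditions, because K can depend non-monotonically on both concentrations.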